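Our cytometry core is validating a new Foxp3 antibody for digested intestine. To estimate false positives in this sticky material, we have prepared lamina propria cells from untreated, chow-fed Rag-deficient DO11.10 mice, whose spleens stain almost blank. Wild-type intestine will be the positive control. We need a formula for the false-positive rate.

First measure the proposed negative gut sample with an already validated Foxp3 antibody. Even without ovalbumin, its Treg percentage can top the wild-type value of roughly 10–30%, despite essentially no Tregs in the thymus and few in the spleen.

Positive events come from real Tregs and from misclassified cells. With true Treg fraction t, sensitivity s and false-positive rate e, the observed fraction is

y = st + e(1 − t), so e = (y − st)/(1 − t).

The shortcut e = y assumes that t is zero. If t were 0.3, a perfect antibody would appear to give 30% false positives.

Determine t for every tissue and diet, because food or microbial antigens probably induce these cells, and purified casein diet only reduces them. Verify that they bear the transgenic receptor, are missing from the thymus and diminish on that diet. Helios, Neuropilin-1 and DNA demethylation can misleadingly suggest thymic origin.

Reports vary between colonies, so check yours. If t is substantial, estimate e using gut CD4+ T cells sorted as Foxp3-reporter-negative.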